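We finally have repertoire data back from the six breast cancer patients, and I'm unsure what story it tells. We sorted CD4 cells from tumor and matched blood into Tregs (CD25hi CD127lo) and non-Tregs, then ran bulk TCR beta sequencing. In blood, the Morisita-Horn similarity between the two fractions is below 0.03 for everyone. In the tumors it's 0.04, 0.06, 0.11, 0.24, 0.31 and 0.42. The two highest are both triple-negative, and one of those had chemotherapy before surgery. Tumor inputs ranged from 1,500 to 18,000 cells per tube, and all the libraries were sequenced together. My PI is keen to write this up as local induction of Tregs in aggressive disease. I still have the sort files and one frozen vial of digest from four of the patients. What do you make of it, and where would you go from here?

You have sharing in some tumors, but it doesn't yet show induction. First, did your non-Treg gate include CD25+ CD127+ cells? They're mostly conventional in blood, but in breast tumors they can resemble activated Tregs and share their clones, inflating the overlap. Whether they're converting is uncertain. Activated conventional cells can also enter the Treg gate, especially in inflamed tumors, which triple-negatives often are. Sort spillover, index hopping and real conversion are the other candidates, and two patients, one pretreated, can't establish a link with aggressiveness.

In the sort files, see whether overlap tracks with the CD25+ CD127+ share of non-Tregs or poor CD25 separation. Then downsample to comparable depth and recalculate without the top few clones, which dominate Morisita-Horn, especially with small inputs. Shared clones that appear among blood non-Tregs suggest a conventional origin, though that fits both activation and conversion. Identical nucleotide sequences across patients would point to contamination or hopping, although the low blood overlap makes a run-wide problem unlikely.

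I'd then spend the vials on 5' single-cell RNA and TCR sequencing of total CD4s, hashed together with barcoded CD25 and CD127 antibodies, ideally including a high-overlap patient. Compare CD25-, CD25hi CD127lo and CD25+ CD127+ cells pairwise within each patient. If shared clones contain both convincing Tregs (FOXP3, IKZF2, CCR8) and conventional cells, a common origin is credible, though its direction and location remain open. If they're all Treg-like, suspect the non-Treg gate, and if all effectors, the Treg gate. A cheaper alternative is a FOXP3 and Helios stain across those three populations.

For now, I'd report variable clonal overlap between the two tumor fractions.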